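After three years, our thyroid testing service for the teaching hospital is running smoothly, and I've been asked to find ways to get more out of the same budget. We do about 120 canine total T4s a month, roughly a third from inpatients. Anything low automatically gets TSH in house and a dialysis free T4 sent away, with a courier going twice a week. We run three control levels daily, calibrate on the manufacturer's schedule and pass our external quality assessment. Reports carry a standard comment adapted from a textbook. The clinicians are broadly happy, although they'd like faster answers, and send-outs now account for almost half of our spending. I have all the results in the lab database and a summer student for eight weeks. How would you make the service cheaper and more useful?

I'd stop sending free T4 automatically on every low T4. Many will reflect illness or drugs, especially in inpatients, and illness can lower dialysis free T4 too.

Keep the reflex TSH, and agree these rules with your internists:

- Low T4 with high TSH and convincing signs in an otherwise well dog needs no send-out, giving a same-day answer.
- Low T4 with normal TSH gets a free T4 if clinical suspicion persists.
- Sick inpatients are retested after recovery, two to four weeks after discharge, unless the clinician needs an urgent answer.
- Dogs monitored on levothyroxine get no reflex free T4.

Have the student spend four weeks linking results to records and counting how often free T4 changed management, split by inpatient status and TSH. Use two more to replay the rules on those cases, estimating savings and missed diagnoses, and the last two to write result-specific comments and add indication, illness and medication boxes to the request form.

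Check your textbook comment, since figures for all sick dogs overstate how often free T4 stays normal once total T4 is low. That proportion is uncertain, from about 40% to nearly all depending on the laboratory, so calculate yours from low-T4 inpatients later confirmed euthyroid.

Freeze spare serum for a month so that clinicians can add free T4 without resampling, and review the change after three months.

Keep the twice-weekly courier, since cutting it slows answers. Two control levels may suffice if your performance and accreditation allow, but the saving is smaller. In-house dialysis is unlikely to pay at your volume, and analogue free T4 is a poor substitute in sick dogs.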